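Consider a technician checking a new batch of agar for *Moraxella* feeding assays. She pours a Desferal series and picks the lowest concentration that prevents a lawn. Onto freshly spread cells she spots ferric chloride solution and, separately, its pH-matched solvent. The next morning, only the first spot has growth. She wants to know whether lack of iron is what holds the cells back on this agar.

Now, when would her choice of concentration worry us? It would if she were spotting transferrin and crediting the growth to its receptor. Cells can bypass that receptor even on a plate with no lawn, so we would need doses at which a receptor-null mutant fails.

But look at what is in her pipette. It is an iron salt, and uptake by any route answers her question. There is no protein receptor to bypass. She should compare the two spots, confirm on replicate plates, and record that the agar is iron-limiting.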